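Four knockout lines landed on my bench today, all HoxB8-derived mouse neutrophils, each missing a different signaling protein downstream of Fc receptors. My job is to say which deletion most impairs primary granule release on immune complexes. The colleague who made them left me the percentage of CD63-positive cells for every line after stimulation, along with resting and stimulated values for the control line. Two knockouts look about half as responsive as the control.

I must measure released myeloperoxidase (MPO) before ranking anything. A halved CD63 signal can conceal a complete secretion block, and the discrepancy varies by pathway. Evidence for this is limited, so I will read both from the same wells.

Every line also needs its own unstimulated wells, because disrupted kinase signaling can lower resting CD63 and mimic inhibition. Taking each rise as stimulated minus unstimulated, I will calculate 100 × (1 − knockout rise / control rise), then order the viable lines by MPO inhibition across at least three independent experiments.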